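An organism can be given something that passes for food and still lack what it needs to grow. Its poor performance is then blamed on whatever the experimenter was studying.

Mouse pups separated from their mothers and weaned early illustrate this. On recovery gel alone, they are underweight and high in stress hormone, whereas on moistened chow they stay near normal. The gel is low in protein and lacks vitamins, so what looks like the effect of separation may be malnutrition.

Consider a worked case.

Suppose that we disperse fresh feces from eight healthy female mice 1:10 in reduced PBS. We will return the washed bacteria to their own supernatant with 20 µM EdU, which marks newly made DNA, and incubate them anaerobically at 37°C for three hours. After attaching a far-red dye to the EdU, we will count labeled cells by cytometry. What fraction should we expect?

The plan measures growth on a food supply that nobody has checked. Where supplies fall short, even capable organisms perform badly. The supernatant corresponds to the gel, and DNA synthesis to weight gain, so the count should err low and suggest a dormant community. Unlike the pups' diet, this medium threatens to erase a signal instead of creating one.

The size of the loss is known from experience: expect essentially no labeled cells, probably because diluted supernatant cannot sustain replication. Mix it 1:1 with reduced brain heart infusion (BHI) broth containing hemin, and dilute the washed cells 1:10 into that. Labeling then resembles that in pure broth, which should be included as a control. Measure the fraction for your own cohort, and report it as replication potential in this medium, not replication in the gut.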